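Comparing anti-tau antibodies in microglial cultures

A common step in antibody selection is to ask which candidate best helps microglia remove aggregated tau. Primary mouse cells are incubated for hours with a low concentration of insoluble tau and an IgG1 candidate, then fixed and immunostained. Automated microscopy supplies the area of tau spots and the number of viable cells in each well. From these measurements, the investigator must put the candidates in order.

Rank the candidates by how much they lower tau staining. Although bright cells suggest vigorous uptake, the stain shows only material that has escaped degradation. Antibodies that engage Fcγ receptors promote lysosomal clearance and can cut the signal by roughly half. Without engagement, complexes appear to enter and persist, giving up to about double the control signal. Rewarding brightness can thus put the poorest clearer first.

1. Premix tau with antibody at 0.01–10 µg/ml for 30–45 minutes at 37°C. Apply in serum-free medium with tau at about 6 ng/ml. Include matched isotype, tau-only and untreated wells.
2. Use a time course to find an endpoint at which control tau clearly exceeds background. Even early readings may include degradation.
3. Stain with a non-mouse antibody to a distant epitope. Record S, the above-background spot area per viable cell.
4. Calculate R = S(candidate)/S(isotype) within each preparation. Order candidates by 1 − R across doses and three preparations, with the largest first.
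5. Check each hit, since blocked uptake and masking also reduce staining. Use an effectorless variant such as D265A, or start anti-CD16/CD32 1.5 hours ahead, titrating to about 3 µg/ml. Tau should rebound. A rebound with unchanged variable domains argues against masking.
6. Titrate bafilomycin A1 or chloroquine, starting one hour ahead, with and without antibody. Rescue supports a lysosomal role. Tau-only cells brighten too, so this neither isolates antibody-driven degradation nor measures uptake cleanly.
7. Confirm arrival in acidic compartments with pHrodo-labelled antibody. Include wells without tau, because free antibody also enters cells. If uptake itself matters, measure tau loss from the medium as well.

Support for this pattern is limited to a few antibodies in neonatal cultures, and other combinations, such as IgG2 with BV2 cells, can raise cellular tau. Repeat the controls to establish the direction whenever cells, isotype, tau dose or detection change. Loss of an epitope proves neither complete digestion nor benefit in an animal.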